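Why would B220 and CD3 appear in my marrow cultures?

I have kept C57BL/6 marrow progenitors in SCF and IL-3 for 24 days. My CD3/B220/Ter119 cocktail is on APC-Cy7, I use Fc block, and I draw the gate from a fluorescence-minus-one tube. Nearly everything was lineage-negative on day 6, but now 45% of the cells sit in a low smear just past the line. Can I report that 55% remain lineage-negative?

Best answer: Not yet. By day 24 you probably have mostly mast cells, which pick up antibodies nonspecifically even after Fc block. Your minus-one tube contains no cocktail to stick, so its line sits too low. Restain, adding a tube with your whole panel but with the cocktail swapped for isotype controls of the same fluorochrome and concentration. Add heparin during blocking in all tubes to reduce sticking, and draw the line above the isotype smear. Support for this is only qualitative, so check that heparin shrinks the smear while true positives in fresh marrow still clear your line.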